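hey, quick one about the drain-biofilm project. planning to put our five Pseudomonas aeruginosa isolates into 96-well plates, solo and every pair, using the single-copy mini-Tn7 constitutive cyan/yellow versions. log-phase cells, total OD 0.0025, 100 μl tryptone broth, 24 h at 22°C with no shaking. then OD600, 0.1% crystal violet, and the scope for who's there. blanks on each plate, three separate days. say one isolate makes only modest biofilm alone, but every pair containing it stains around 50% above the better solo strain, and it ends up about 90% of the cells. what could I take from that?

Let's draw what simple takeover would give us. If our modest isolate reaches 90% and behaves as it does alone, the pair should stain modestly too. Instead it beats the better solo strain by half. Total inoculum is matched, and halving each strain's share costs only one doubling, so something about mixing is raising the stain.

Could the fluorescent labels do it? We have single copies at a neutral site, present in solos and pairs alike. Their small burden would have to produce both a ninefold skew and extra biofilm with four different partners, which is implausible.

Then we ask what the dye measures. Crystal violet binds cells, matrix and dead material, including DNA from lysed competitors. That could contribute appreciably, so 50% more stain means more attached material without necessarily meaning more live cells. OD600 will help show whether overall growth rose too, and the scope whether the attached layer holds more cells.

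We can take it that this isolate dominates its partners and that mixing increases attached biomass under these conditions. The likeliest reading is biofilm stimulated by competition. It gives us no evidence of cooperation, since the partner falls from half the cells to a tenth. We can't yet say who makes the extra material or what triggers it, so next we'd give each strain diluted cell-free supernatant from its partner and from the pair, and look for growth inhibition and increased staining.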